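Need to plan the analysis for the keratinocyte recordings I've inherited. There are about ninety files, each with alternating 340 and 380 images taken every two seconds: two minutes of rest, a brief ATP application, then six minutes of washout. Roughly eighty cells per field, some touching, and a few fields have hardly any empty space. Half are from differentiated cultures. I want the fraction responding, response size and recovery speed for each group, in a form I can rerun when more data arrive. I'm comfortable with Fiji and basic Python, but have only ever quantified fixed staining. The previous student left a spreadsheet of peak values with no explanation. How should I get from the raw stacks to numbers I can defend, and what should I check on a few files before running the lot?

I'd segment the cells once per recording, extract background-subtracted 340/380 ratios, and measure everything with one Python script. Start afresh from the raw stacks, using the spreadsheet only as a rough comparison.

- Make a table of file, group, culture, date, exposures and ATP timing. Import with Bio-Formats and split the channels, checking that ATP raises 340 and lowers 380.

- Correct any movement identically in both channels. Segment a time-averaged image with Cellpose, or by hand in Fiji, then shrink the outlines slightly to separate neighbours and save them.

- Subtract background from each channel in every frame, then divide the cell means. For crowded fields, use small verified gaps or a blank from the same session and settings. Avoid rolling-ball subtraction, which removes cell signal.

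- Check for drift, since the channels can fade unequally and bias peaks and recovery. Fit D(t) = a·exp(−bt), with either sign of b, to the field-average ratio over the two minutes of rest, provided it is quiet. Leave out the final frames, where calcium may still be elevated. Unless the projected drift is negligible beside your smallest response, multiply each cell's ratio by D(0)/D(t), and confirm that non-responders stay flat to the end.

- Take baseline from the last minute of rest, and response size as the lightly smoothed peak minus baseline within a fixed window, perhaps 60 seconds after ATP.

- Call a cell a responder if it exceeds baseline by, say, five standard deviations for three consecutive frames. Apply the same rule to the rest period to estimate false positives.

- Measure recovery in responders as time from peak to half amplitude, which tolerates plateaus better than an exponential fit. Report cells that never get there separately.

Pilot on about six files covering both groups, several dates and a crowded field. Inspect outlines and traces for saturation, focus shifts, remaining drift and oscillations. Check that plausible changes in background, drift rate and threshold leave your conclusions intact. Differentiated keratinocytes can stratify and load differently, so compare brightness and noise between groups, since noisier cells will look less responsive. Also find out whether both were imaged in the same calcium concentration.

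Then freeze the settings and run everything, saving a row per cell and a diagnostic plot per file. Summarise by coverslip, and use independent cultures as your n, or fit a mixed model if the design is unbalanced.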